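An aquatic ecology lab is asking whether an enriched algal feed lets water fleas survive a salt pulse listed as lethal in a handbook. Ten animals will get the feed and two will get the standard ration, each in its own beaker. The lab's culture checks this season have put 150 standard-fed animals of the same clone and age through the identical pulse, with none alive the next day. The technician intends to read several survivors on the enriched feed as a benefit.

An unbroken series of deaths limits the survival rate only as tightly as its length allows. If each untreated animal independently survives with probability s, all n die with probability (1 − s)^n. Setting this equal to 0.05 and solving gives the one-sided 95% upper limit, s = 1 − 0.05^(1/n).

When a lethal label rests on one animal, that limit is 95%. Treated survivors could then be entirely natural, and a full concurrent control group would be needed.

In this lab n is 150, and those animals were tested recently under matching conditions. The limit is therefore about 2%.

Now suppose the feed does nothing and survival sits at that limit. The chance that at least two of ten animals live is 1 − 0.98^10 − 10 × 0.02 × 0.98^9, or about 0.016. Three or more survivors would be rarer still.

The technician's reading thus holds even at the upper limit of the baseline. The experiment can proceed as intended, with the two controls serving as a check on the day's salt solution.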